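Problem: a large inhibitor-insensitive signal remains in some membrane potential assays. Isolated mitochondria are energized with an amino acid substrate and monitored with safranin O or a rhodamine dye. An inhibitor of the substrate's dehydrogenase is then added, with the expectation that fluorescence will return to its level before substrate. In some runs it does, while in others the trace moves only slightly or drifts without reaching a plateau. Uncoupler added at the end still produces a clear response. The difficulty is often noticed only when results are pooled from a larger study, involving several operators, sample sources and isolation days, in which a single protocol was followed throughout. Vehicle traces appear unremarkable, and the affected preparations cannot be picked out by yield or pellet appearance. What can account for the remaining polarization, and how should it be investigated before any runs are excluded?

The likeliest cause is oxidation of other fuels, either endogenous substrates or products of the amino acid, such as glutamate. Very little electron flow sustains the potential without ADP, so these can mask successful inhibition. For the same reason, incomplete inhibition comes next, especially with a competitive inhibitor and abundant substrate. ATP hydrolysis by reversed ATP synthase is third, mainly when nucleotides are added. The uncoupler response supports real polarization, although dye effects can contribute to drift.

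To separate these, split an affected preparation and compare no substrate, inhibitor before substrate, and the usual order. Polarization without substrate indicates endogenous fuel, which calls for a standardized depletion period with a little ADP. Inhibition that works only when added first suggests accumulated products or slow binding, so preincubate. If more inhibitor or less substrate helps, the block was incomplete. If oligomycin collapses the remainder, ATP was sustaining it.

Check the inhibitor against dye in uncoupled mitochondria for optical effects, and keep the ratio of dye to protein fixed. Express responses relative to the fully uncoupled signal, since the starting baseline may already be polarized. If ambiguity remains, measure oxygen consumption, which tracks flux more directly.

Finally, plot the residual signal by operator, source, day, inhibitor stock and time since isolation. If it follows tissue, try a second inhibitor before ruling out the enzyme. With proline, for example, S-5-oxo-2-tetrahydrofurancarboxylic acid can inhibit respiration in mouse liver mitochondria yet barely affect kidney, whereas tetrahydro-2-furoic acid works in both. Exclude runs only on independent quality criteria applied blind, because differences between sources may be biological.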